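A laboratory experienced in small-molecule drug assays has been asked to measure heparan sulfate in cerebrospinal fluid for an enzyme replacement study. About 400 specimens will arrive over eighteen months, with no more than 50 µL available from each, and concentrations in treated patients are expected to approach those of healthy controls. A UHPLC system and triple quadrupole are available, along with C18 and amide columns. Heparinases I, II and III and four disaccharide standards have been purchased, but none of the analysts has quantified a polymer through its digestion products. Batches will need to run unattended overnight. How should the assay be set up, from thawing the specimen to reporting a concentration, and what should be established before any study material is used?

Digest with all three heparinases and measure the disaccharides by amide HILIC with negative-ion MRM. The main difference from a drug assay is that disaccharide calibrators cannot reveal incomplete digestion, so every plate also needs intact heparan sulfate QCs.

Thaw on ice and take 20 µL, reserving the rest for a repeat. Start with 50 mM ammonium acetate, pH 7, 2 mM calcium acetate and 5 mIU of each enzyme, overnight at 30 °C. After digestion, add EDTA to protect the amide column, which can otherwise lose resolution quickly, probably from free calcium. Exceed total calcium and magnesium, including the specimen's (about 4 mM EDTA for a 100 µL digest). Add internal standard, ideally isotope-labeled disaccharides, then acetonitrile to 80%, and centrifuge. Run from about 85% to 50% acetonitrile with ammonium formate, diverting salts to waste and interspersing QCs.

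Calibrate in artificial CSF containing albumin, processed identically. Report each disaccharide and their sum in ng/mL, stating that four products represent only part of total heparan sulfate.

First establish that healthy CSF is quantifiable, aiming for a limit three to five times below its concentration. Then show that yield plateaus with enzyme amount and time, including at untreated patient levels. Validate precision and accuracy (15%, or 20% at the limit), recovery, parallelism, dilution, isomer separation throughout an overnight batch, carryover, blood contamination, and freeze-thaw and autosampler stability. Check for EDTA precipitation and ion suppression. Start frozen stability now, and bank enough pooled CSF to bridge enzyme lots for eighteen months.

If sensitivity falls short, AMAC labeling on C18 usually provides it.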